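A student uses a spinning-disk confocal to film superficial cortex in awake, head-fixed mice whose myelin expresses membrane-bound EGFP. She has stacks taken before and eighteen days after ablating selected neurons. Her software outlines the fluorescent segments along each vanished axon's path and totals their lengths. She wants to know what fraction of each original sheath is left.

**1. Does the software's total give the surviving length?**

It probably falls short. Once its axon dies, a sheath may persist as bright segments connected by thin, weakly fluorescent membrane. A spinning disk is still a confocal instrument, and any connection below its detection limit is scored as lost myelin. Dividing by baseline cannot help, because the dimming came later.

**2. How should she measure it?**

She should collect all time points with two-photon excitation at 920 nm, which can reveal the connections, using settings chosen on sheaths already lacking axons. She should trace through dim stretches, deducting only retracted ends and, by convention, signal-free gaps over about 1.5 µm. Percent remaining is 100 × current length / baseline length.

**3. What can her existing stacks support?**

They give likely lower bounds and can show that sheaths outlive axons. The bias rests on qualitative observations from different microscopes. To estimate hers, she can record degenerating and healthy sheaths in both modes at one sitting and look for a shortfall limited to the degenerating ones.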